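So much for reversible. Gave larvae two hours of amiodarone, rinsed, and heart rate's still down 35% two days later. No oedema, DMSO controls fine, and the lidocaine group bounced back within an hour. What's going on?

Most likely the amiodarone is still in the fish. It is extremely lipophilic, accumulates in yolk and membranes, and has a half-life of weeks in people. Rinsing clears the bath but barely touches that store, whereas lidocaine diffuses out quickly. With no oedema and normal controls, continuing drug action is a better bet than a damaged heart.

There are three possibilities, in this order:

1. The larvae have retained the drug. Extend the washout in a large volume, say 20 larvae in 50 ml, changed twice daily. Adding 0.1% fatty-acid-free BSA may help by binding drug as it emerges, provided controls get it too. Expect slow, possibly incomplete recovery.
2. The dish is redosing them. Amiodarone sticks to plastic and can precipitate, so rinsing in the same well leaves a reservoir. Pass larvae through three washes into a new dish, using a fresh pipette.
3. The exposure caused lasting injury. This becomes more plausible if you see weak contraction, poor circulation or delayed development. A lower dose or shorter exposure is the fix.

The quickest check is to put untreated larvae into the old, rinsed wells overnight. If they slow down, you have carryover. Meanwhile, move treated larvae to new dishes and follow them individually each day. A gradual climb towards control rates supports retention, but a flat line won't distinguish retention from injury. LC-MS on pooled, washed larvae would show whether drug remains.

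For the next run, try your current concentration, a third and a tenth, for 30 minutes and two hours. Measure before dosing, at washout, and 1, 24 and 48 hours later, as the effect may deepen after rinsing. Use age-matched controls at the same temperature, and count atrium and ventricle separately to catch AV block.

If you need a reversible slowing, stay with lidocaine. If it has to be amiodarone, use separate groups rather than a crossover, and report the effect as not reversed within 48 hours.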